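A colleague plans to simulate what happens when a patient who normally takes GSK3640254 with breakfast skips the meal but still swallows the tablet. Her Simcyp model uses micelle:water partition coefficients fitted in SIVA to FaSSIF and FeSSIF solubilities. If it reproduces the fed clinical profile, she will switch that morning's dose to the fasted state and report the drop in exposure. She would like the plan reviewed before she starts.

The plan would make skipping breakfast look less consequential than it is. For this drug, coefficients from standard FaSSIF and FeSSIF overpredict fasted exposure, which is the very quantity she wants. The model would correctly show a drop, but too small a drop. Reproducing the fed profile offers no protection, because coefficients that differ in their fasted predictions give similar fed ones.

The standard recipes leave out oleic acid and cholesterol, and with oleic acid present only about half as much drug dissolves in fasted medium. The likely source of the overprediction is that media without it credit the micelles with holding too much drug. She should replace the coefficients as follows.

1. Prepare a fasted medium at pH 6.5 containing 3 mM total bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. Taurocholate can supply all the bile salt.
2. Prepare a fed medium at about pH 5 containing 15 mM bile salt, 3.75 mM phosphatidylcholine, 6.5 mg/mL oleic acid and 0.72 mg/mL cholesterol.
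3. Hold excess drug in each for 24 hours at 37 °C and measure the dissolved concentration.
4. Fit the neutral and ionized coefficients to both measurements at once. Her existing values must stay out of this fit, since pooling media and pH values forces one predicted fed solubility onto very different conditions.
5. Set the fitted fasted solubility beside the measured one to see whether the fit overshoots it.
6. Run the breakfast and no-breakfast simulations with the same new coefficients.

Her report should mention that the revised model still does not reproduce the way fed solubility shifts with pH. Her question turns on fasted exposure, however, and that is what the new coefficients improve. The plan should go ahead once they are in place.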